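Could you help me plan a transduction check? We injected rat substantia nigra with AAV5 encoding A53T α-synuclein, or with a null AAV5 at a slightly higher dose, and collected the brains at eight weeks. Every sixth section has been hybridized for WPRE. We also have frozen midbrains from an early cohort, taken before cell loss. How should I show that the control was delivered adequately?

RNA lacking an open reading frame tends to give weak puncta, whereas coding RNA fills cells. Your null may therefore look underdosed by densitometry, despite its extra dose and any neurons that A53T kills.

Set your threshold to catch single puncta above uninjected background, outline the region holding labeled cells, and report the fraction of nigra it covers. Quantify vector DNA in those early midbrains to compare delivery numerically. Do not increase the null dose to match staining. The evidence is limited, so confirm both patterns under high magnification.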